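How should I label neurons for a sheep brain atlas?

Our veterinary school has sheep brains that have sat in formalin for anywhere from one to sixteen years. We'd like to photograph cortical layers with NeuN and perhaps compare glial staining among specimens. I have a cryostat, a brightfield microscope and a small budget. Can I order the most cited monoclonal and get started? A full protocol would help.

Choose by performance in equally old tissue, because citations and clonality won't tell you what survives long fixation. In human cortex, rabbit monoclonal Abcam ab177487 works at about one year but can fail from five, whereas mouse monoclonal ab104224 can work at twenty. That evidence is limited, other labs' results are mixed, and it may not transfer to sheep. Check species reactivity and run a pilot.

1. Cryoprotect blocks from your oldest and newest brains and cut 50-μm sections for free-floating staining. Compare ab104224 with at least one other antibody, and include a control without primary. This comparison matters most.
2. Put sections in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then cool on ice.
3. Quench endogenous peroxidase with dilute hydrogen peroxide, rinse, and permeabilize for one hour in 50% ethanol.
4. Rinse, then block for two hours in 10% goat serum with 1% albumin.
5. Add primary for 18 hours at room temperature, starting ab104224 at 1:5,000.
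6. Apply biotinylated anti-mouse IgG at 1:200 for one hour, then avidin-biotin complex for another, washing before and after each. A rabbit primary needs an anti-rabbit secondary instead.
7. Develop in glucose oxidase-nickel-DAB for roughly ten minutes. Pick a time that suits both storage extremes and keep it for every section, then rinse and mount.
8. Look for dark nuclei and some cytoplasm throughout the gray matter. If only old specimens are blank, confirm neurons with cresyl violet and try another antibody.

For comparisons, photograph with fixed settings, average fields per animal, and regress each stain on years in formalin. NeuN, Iba1, cresyl violet and Luxol fast blue tend to fade, while GFAP can darken, so no shared correction works. Compare similarly fixed animals or include duration as a covariate, and give the storage time in each atlas caption.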